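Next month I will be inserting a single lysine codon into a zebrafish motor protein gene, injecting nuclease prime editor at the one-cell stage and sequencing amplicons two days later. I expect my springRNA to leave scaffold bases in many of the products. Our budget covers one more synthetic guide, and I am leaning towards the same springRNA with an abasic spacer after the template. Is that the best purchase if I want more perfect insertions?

Spend the money on a pegRNA with a short homology arm. You can expect several times more perfect insertions than your springRNA will give. The spacer would remove many scaffold-bearing products, but it gives no detectable lift in perfect ones. Perhaps exact editing proceeds independently of scaffold copying, or perhaps the modified guide is weaker overall and this cancels a benefit.

Keep your target site, and build the extension from a 10–13 nt primer-binding site, the lysine codon and 13–14 nt of homology. Supply the editor as mRNA, which for a three-base insert gives fewer indels than ribonucleoprotein at a comparable yield.

Inject one group with the new guide and another with your existing springRNA, and sequence around ten single embryos from each. Score every embryo as perfect reads divided by all reads. If your pipeline reports perfect reads as a share of edited ones, recalculate, because that number goes up when errors disappear even though you have gained no insertions.

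Make the short-arm pegRNA your one extra guide.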